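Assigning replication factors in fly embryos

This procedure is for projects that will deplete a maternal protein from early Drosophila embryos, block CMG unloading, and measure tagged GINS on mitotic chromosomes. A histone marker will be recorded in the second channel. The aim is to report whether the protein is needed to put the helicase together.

Missing mitotic GINS need not mean missing recruitment. In worm zygotes, depleting the activator SLD-2 can remove that signal, and flies might behave similarly.

1. Film from before S phase through mitosis, to catch GINS that binds and leaves.
2. Validate early scoring with known assembly and activation defects, since worm patterns may not transfer.
3. Check CDC-45 and EdU, because recruitment of both proteins with little synthesis supports failed activation.

With mitotic images alone, "required for assembly" overreaches. Write "depletion reduces GINS on mitotic chromosomes."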